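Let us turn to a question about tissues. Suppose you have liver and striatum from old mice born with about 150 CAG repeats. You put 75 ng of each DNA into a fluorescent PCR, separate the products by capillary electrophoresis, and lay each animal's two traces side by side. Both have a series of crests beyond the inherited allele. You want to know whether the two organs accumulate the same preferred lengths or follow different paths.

Before comparing organs, ask how well one organ matches itself. Amplify the same DNA again, and those crests can move and change height. You added about 10,000 genomes, but possibly only a small fraction of the long templates amplified. With one trace per organ, you could mistake that chance variation for tissue biology.

So run at least three to five separate PCRs for each tissue of every mouse. Reinjecting a product does not count. The direct evidence here is narrow, so begin with about eight reactions on a few samples. Their standard deviation, s, and your desired standard error, d, tell you whether you need more, through n = (s/d)².

Normalize each trace by area, fit Gaussians, and match them across reactions. For every peak, report its mean position, height and area, their standard deviations, and how often it appeared. Now compare organs, using only recurring peaks and judging differences against that scatter. If few peaks recur, compare averaged distributions and expanded fractions, and make no claim about preferred lengths.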